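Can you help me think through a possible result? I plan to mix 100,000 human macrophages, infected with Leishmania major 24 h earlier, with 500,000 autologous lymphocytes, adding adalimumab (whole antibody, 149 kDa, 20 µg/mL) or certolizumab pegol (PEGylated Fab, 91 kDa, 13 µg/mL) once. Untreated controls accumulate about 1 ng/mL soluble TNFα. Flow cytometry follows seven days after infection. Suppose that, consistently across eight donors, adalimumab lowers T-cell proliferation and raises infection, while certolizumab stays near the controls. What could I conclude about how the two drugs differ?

Comparing blockers at matched molarity works best for similar antibodies acting on a soluble target. It assumes that binding capacity is comparable and that the rest of each molecule is inert. Both assumptions need examining when one drug is a PEGylated Fab and the culture contains macrophages.

Adalimumab is present at about 134 nM, or 270 nM binding sites, and certolizumab at about 143 nM with one site each. Could that twofold gap, or exhaustion of a single dose, explain the result? TNFα at 1 ng/mL is about 20 pM trimer, or 60 pM subunits, so even certolizumab is in more than 2,000-fold excess. A hundredfold greater cumulative production would still leave ample drug. Both bind tightly and should remain active for six days, so inadequate neutralisation is unlikely unless the stock is faulty.

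The assumption of an inert scaffold is less secure. These cells carry Fcγ receptors and membrane TNFα. Adalimumab can engage the former, cross-link the latter and form immune complexes, any of which could suppress T cells or alter macrophages. Certolizumab lacks Fc and bivalency but brings roughly 6 µg/mL of attached PEG, which could have an offsetting effect of its own. All these features change together, so the comparison cannot identify which is responsible.

The supported conclusion is that, at these doses, adalimumab impairs T-cell proliferation and parasite control more than certolizumab, and that the difference very probably reflects something beyond their capacity to neutralise soluble TNFα. It would not establish that Fc is the cause or that TNFα is dispensable. Comparing adalimumab with its F(ab′)₂, Fab and PEGylated forms, alongside isotype and PEG controls, would separate the mechanisms. A TNFα bioassay on final supernatants would confirm that both drugs remained effective.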